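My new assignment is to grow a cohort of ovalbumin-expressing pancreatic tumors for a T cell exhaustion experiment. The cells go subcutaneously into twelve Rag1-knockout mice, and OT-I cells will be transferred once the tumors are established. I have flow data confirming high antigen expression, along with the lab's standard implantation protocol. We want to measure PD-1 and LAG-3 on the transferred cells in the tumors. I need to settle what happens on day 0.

With this much antigen, I would worry about early CD8 rejection in wild-type hosts. There, giving 200 µg of depleting anti-CD8 intraperitoneally, once at inoculation, can secure tumors in all animals, with plentiful endogenous CD8 cells back and showing exhaustion markers about three weeks later. Immunotherapy work would then need undepleted treated controls and CD103 staining, because early blockade can undermine cures by radiation plus anti-CTLA4, though the three-week start is untested.

These hosts lack Rag1, however, so they have no mature T cells to reject the graft. Lingering antibody could even kill my OT-I cells. The standard protocol is right.

I will inject the usual inoculum with no antibody and measure growth twice weekly. When tumors reach the planned size, I will give each mouse the same number of OT-I cells. At the scheduled harvest, within humane endpoints, I will weigh the tumors, count transferred cells per gram and stain for PD-1 and LAG-3. Peptide-stimulated interferon gamma will show whether those cells still function.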